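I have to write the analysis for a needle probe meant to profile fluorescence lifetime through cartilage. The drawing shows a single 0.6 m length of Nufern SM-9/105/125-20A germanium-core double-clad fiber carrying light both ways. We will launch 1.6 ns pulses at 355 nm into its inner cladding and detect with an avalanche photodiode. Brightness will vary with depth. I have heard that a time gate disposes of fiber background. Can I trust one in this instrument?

A quick whole-record calculation could turn a brightness gradient into a false lifetime gradient. This fiber's background precedes the sample pulse, so it adds intensity and lowers the mean arrival time most where the cartilage is dim. The error is the background's fraction of the signal multiplied by its lead.

Gating works for this fiber and launch at about 1.6 m, where it keeps lifetimes steady as brightness varies. Carrying that over to our drawing would be a gamble. At 10 ns per meter we have only 6 ns of delay, and our photodiode's tail might fill it. I have no grounds to call 1.6 m the optimum, but it is a sensible starting point, and the slack can be coiled.

1. I will have the prototype made at 1.6 m, giving a delay near 16 ns.
2. With the needle fully assembled and the laser at its intended power, I will save raw traces in saline and in the least fluorescent cartilage, for every emission band.
3. I will inspect the saline trace for saturation, since a software gate cannot undo detector overload. It must also regain baseline before the cartilage pulse starts. This check decides whether I trust the gate.
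4. If the tail intrudes, I will add fiber. If it still intrudes, I will subtract a matching saline trace.
5. With the pulses resolved, I will open the window at the bottom of the valley and close it after the cartilage decay has finished. Opening late would lose the rise and bias the answer.
6. I will calculate the window's signal-weighted mean time and subtract that of the instrument response. The response must include transit through the final fiber length, or I will be counting travel as fluorescence.

I am changing the drawing to 1.6 m and writing the analysis around the second pulse.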